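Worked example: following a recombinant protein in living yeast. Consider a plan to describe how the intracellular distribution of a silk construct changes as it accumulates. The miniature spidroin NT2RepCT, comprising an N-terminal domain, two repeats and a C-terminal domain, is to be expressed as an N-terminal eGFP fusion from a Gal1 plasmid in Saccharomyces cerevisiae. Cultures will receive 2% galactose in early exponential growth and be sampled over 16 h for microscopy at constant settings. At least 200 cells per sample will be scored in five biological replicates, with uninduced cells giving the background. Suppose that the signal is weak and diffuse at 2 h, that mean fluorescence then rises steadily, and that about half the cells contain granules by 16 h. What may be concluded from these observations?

The fusion protein accumulates after induction and shifts from a diffuse distribution to a partly granular one, with granules in about half the cells by 16 h.

Constant settings and uninduced controls make the rising signal attributable to expression, while five replicates support the granule frequency. Might eGFP itself cause the clustering? It dimerises only weakly and normally stays diffuse in yeast even when strongly expressed, whereas spidroins readily self-associate. The tag could shift the threshold somewhat, but is unlikely to be the main driver, and the description of the fusion holds either way. The pattern is consistent with concentration-dependent assembly, although these images do not establish whether the granules are liquid or solid.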